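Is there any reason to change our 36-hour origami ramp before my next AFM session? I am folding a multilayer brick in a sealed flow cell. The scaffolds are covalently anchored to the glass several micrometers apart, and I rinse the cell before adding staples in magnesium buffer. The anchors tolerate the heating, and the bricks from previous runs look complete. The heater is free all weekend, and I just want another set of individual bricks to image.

Keep your ramp. Long anneals become a concern when origami fold free in solution, where finished particles can meet during the remaining warm hours and apparently form multimers and aggregates. In that setting it pays to find the folding window by light scattering and cool quickly once past it. Your scaffolds, however, are fixed micrometers apart, and the loose ones have been rinsed away, so the bricks cannot reach one another. Since the program already produces complete structures and the time costs you nothing, run it as before and check their shapes by AFM as usual.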